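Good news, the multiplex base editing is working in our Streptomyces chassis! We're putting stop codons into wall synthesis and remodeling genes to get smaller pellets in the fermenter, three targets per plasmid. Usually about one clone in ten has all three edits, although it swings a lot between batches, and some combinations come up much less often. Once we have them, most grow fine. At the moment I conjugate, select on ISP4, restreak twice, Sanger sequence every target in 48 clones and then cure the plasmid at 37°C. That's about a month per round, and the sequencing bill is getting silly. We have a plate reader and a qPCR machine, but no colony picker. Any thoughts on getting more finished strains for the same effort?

I'd put a cheap screen ahead of Sanger and sequence only the likely winners. At one in ten, you currently buy 144 reads for about five triple mutants. The quickest saving is to test the worst-edited target first and check the other two only in clones that pass. Edits tend to occur together, so this should cut your reads by about half or more.

Then move that first test onto the qPCR machine. Allele-specific PCR, with the primer's 3′ end on the edited base, works on a little mycelium heated in DMSO and diluted. Run wild-type and edited reactions to expose mixed colonies, and validate on clones you've already sequenced, because bystander edits can upset priming. High-resolution melting of 60 to 100 bp amplicons is an alternative if your instrument supports it. A multichannel pipette and 96-well plates will handle this scale.

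For time, try replacing the two restreaks with one round of sporulation under selection, with inducer if your editor uses one. Then cure the population at 37°C, plate filtered spores for singles and genotype the antibiotic-sensitive colonies. Single spores resolve mixed mycelium, and curing first means the genotype can't change after you've checked it. Run this alongside your current method once, since curing in bulk may favor faster-growing, unedited clones.

Before picking, Sanger sequence each target from the pooled population. Three reads give rough editing frequencies, telling you how many clones to screen or whether a poor batch needs longer editing.

For rare combinations, a target that is low everywhere needs a new guide, ideally avoiding a G just before the target C with APOBEC1 editors. If each guide works elsewhere but the triple stays missing, suspect a harmful combination. Try adding the last edit to a double mutant, with osmotic support such as 10% sucrose. The selection plate may also be the obstacle, since a wall mutant with a backup enzyme can fail to establish on routine agar yet grow normally there afterwards. This applies to murG deletion in Kitasatospora viridifaciens and may not carry over to your edits, so split one conjugation between ISP4 and LPMA (a soft agar with 20% sucrose) for selection and restreaking, and compare pooled reads. Move confirmed clones promptly to routine medium, as prolonged high sucrose can select wall-deficient variants.

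Keep those doubles and check their pellet size too, as some may already be good enough. Save whole-genome sequencing for the strains going into the fermenter.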